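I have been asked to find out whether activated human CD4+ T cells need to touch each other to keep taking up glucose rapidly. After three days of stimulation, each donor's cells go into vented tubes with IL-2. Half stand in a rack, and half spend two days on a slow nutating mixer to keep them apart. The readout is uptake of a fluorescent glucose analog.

Glucose uptake rises with activation, and I should expect mixing to lower surface CD25 and ICAM-1 despite the IL-2. Reduced uptake might therefore just reflect less activated cells. I will stain both markers at the split and at 48 hours, then calculate log2(mixed intensity / standing intensity) per donor across all live single cells. If the values are negative, I must attribute the uptake difference jointly to motion, contact and activation. Evidence is thin and labs disagree, so I will first check whether our mixer causes this drop.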